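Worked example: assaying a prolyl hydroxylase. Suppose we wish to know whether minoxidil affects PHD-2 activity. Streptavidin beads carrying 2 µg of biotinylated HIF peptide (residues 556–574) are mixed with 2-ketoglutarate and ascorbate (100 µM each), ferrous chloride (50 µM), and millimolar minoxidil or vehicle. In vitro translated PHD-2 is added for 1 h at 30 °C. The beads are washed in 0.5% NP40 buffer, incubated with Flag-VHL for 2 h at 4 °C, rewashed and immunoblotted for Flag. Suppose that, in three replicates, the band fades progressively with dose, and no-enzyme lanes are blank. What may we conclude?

The Flag band reports VHL captured by peptide hydroxylated at Pro564. Reading it as enzyme activity requires that drug and vehicle lanes differ in hydroxylation, with peptide retention and detection unchanged.

Minoxidil might conceivably obstruct VHL binding or strip peptide from the beads. However, the beads are washed before VHL is added, so a small, reversibly binding compound would have to persist at an inhibitory concentration after extensive dilution. That is unlikely, as is disruption of the very tight biotin–streptavidin bond.

The translation mixture brings more than PHD-2, and reticulocyte lysate can have some prolyl hydroxylase activity of its own. Blank no-enzyme lanes exclude VHL binding to unmodified peptide, but address this background only if they contained unprogrammed lysate. Even so, the background would have to supply much of the signal to explain a substantial fade, whereas translated PHD-2 should dominate.

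Millimolar drug also greatly exceeds the iron and ascorbate, so it could act by binding iron or interfering with ascorbate's role. This would not cancel against vehicle, but it would still be a real reduction in PHD-2 activity. It limits claims about mechanism and potency. Solvent effects do cancel, provided the final vehicle concentration is constant across doses, and minoxidil is too weak a base to shift a buffered reaction appreciably.

The supported conclusion is that millimolar minoxidil inhibits PHD-2-mediated hydroxylation of the HIF peptide in a dose-dependent manner under these conditions. Direct binding to the enzyme and inhibition at therapeutic concentrations are not established. Titrating iron, ascorbate and 2-ketoglutarate would begin to identify the mechanism.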